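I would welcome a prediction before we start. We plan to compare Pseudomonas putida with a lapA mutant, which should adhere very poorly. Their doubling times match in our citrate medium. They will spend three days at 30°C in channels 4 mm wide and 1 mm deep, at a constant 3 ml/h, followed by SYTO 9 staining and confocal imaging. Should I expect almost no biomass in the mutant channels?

The usual worry would be that the mutant simply grows badly, but your matching doubling times put that aside.

What concerns me is that anything found at the surface will be scored as part of the film. Measurements that lump a structure together with its hangers-on overestimate what it contains. Biochemists see this with photosystems, where loosely clinging pigment looks like an integral component until a further gentle purification takes it away.

Your hangers-on are settled cells and loose aggregates. At roughly 1 mPa, the flow can leave them in place, and SYTO 9 lights them up even when dead. So you may see appreciable mutant biomass and conclude that LapA is only partly needed. I cannot predict the amount, but it could be much of the mutant's signal.

Clear those cells with a faster flush before staining. There is no universal setting, so use spare wild-type channels to find a rate and duration at which drifting stops and biomass plateaus without colonies breaking off. Treat every channel exactly that way, with complete medium at 30°C, and watch the same fields before and after. Drop back to 3 ml/h and add propidium iodide with the SYTO 9. Describe whatever washes out as loosely associated, and reserve the word biofilm for viable clumps that hold.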